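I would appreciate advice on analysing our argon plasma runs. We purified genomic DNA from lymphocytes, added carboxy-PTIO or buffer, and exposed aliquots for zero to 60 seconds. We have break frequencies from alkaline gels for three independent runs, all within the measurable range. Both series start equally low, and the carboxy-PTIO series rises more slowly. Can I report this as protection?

Scavengers can mislead when they injure living cells. Carboxy-PTIO alone can produce about 60% lymphocyte comet damage, although findings elsewhere are mixed and any future cell work needs its own unexposed check. You purified the DNA before adding anything, so that problem is absent.

Go ahead with the ordinary comparison. For each run and time, divide the increase in breaks with scavenger by the increase with buffer, and subtract the ratio from one. Report this as protection of purified DNA, confirming independently before crediting nitric oxide specifically.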